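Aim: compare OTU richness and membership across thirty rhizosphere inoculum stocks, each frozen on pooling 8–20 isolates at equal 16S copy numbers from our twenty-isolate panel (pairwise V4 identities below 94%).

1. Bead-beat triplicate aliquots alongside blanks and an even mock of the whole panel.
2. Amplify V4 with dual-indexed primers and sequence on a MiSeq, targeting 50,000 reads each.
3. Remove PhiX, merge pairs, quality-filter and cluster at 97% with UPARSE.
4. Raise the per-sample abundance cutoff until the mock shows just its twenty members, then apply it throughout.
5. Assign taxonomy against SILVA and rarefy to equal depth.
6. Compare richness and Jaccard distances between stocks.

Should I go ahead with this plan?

My attention goes first to the abundance cutoff, because a threshold tuned on an even mock can erase real, rare organisms. That would matter in rhizosphere soil, but these stocks are defined mixtures of 8–20 isolates pooled at equal 16S copy numbers. Each member should start at 5% to 12.5% of the template, or roughly 2,500 to 6,250 reads before losses and bias. They were also frozen on pooling, so there was little opportunity for competition to make anything rare.

Could extraction or primer bias still push a member below the threshold? Tough cells and primer mismatches can certainly reduce recovery. However, the mock contains every isolate, undergoes the same processing, and holds each at the lowest share expected in any stock. A cutoff that retains the weakest member there should generally retain it in a simpler mixture. If no cutoff gave the correct twenty, that failure would be visible.

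Clustering could merge close relatives, but V4 identities below 94% leave a comfortable margin against a 97% threshold. Small differences among one isolate's rRNA operons should mostly collapse into a single OTU, and any persistent split should appear in the mock.

False presences also matter, since Jaccard distance weights every detected member equally. Chimeras, index misassignment and reagent contaminants should nevertheless sit far below true members here. UPARSE filters chimeras, dual indexing limits misassignment, and the blanks reveal contamination. Rarefying to anything near the intended depth is very unlikely to lose an isolate represented by hundreds or thousands of reads.

I would go ahead as planned. The mock closely matches the samples it is calibrating, and I am quite confident that the risk of materially distorting richness or membership is low.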